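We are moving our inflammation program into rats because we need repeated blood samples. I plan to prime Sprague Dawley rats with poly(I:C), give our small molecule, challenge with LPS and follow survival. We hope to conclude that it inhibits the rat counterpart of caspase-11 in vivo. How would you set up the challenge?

Most people would titrate LPS down to the lowest dose that kills the controls. In primed mice, that can let a TLR4 blocker masquerade as a caspase-11 inhibitor, because death below about 25 mg/kg still depends on TLR4. That figure belongs to one C57BL/6 colony, so you must establish the dose for rats.

Obtain matched TLR4-deficient and caspase-deficient animals for a small pilot with humane endpoints. The mouse reference regimen, unvalidated in your species, is 10 mg/kg low-molecular-weight poly(I:C), then 25 mg/kg LPS in PBS after seven hours, both intraperitoneal. Seek a dose that reliably kills wild-type and TLR4-deficient rats while caspase-deficient rats fare better than wild type. Plan for limited rescue, as only about a quarter of *Casp11*−/− mice survive that regimen.

Then compare your molecule with vehicle and an inactive analog in wild-type and TLR4-deficient rats, continuing past 48 hours to catch delayed deaths. Confirm the target with the rat enzyme. If you lack the knockouts or a qualifying dose, report survival as protection from shock and base the target claim on biochemistry.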